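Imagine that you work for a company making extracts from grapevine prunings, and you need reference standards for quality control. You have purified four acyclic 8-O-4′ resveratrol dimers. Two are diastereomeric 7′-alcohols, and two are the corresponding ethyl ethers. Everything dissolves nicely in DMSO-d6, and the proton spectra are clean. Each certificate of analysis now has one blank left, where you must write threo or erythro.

Fill in that blank by comparing carbon shifts within each pair, and then check your answer in acetone.

You may remember that threo neolignans couple at 7–9 Hz and erythro at 3–4 Hz. That rule comes mainly from chloroform. Put these stilbene alcohols in DMSO and both sit slightly above 6 Hz, leaving no gap to interpret. ROE fails too. Nor do the ethers escape, so disturbed hydrogen bonding at the 7′-hydroxyl cannot be the whole story. We suspect averaging by rotation about the C-7′–C-8′ bond.

First, acquire carbon spectra under identical conditions, with enough resolution to see a few tenths of a ppm.

Second, find C-7′ and C-8′ using HSQC and HMBC. Please don't guess from their positions, because their order can flip between an alcohol and an ether.

Third, and this is the step that matters most, compare alcohol with alcohol and ethyl ether with ethyl ether. Your provisional threo isomer has both carbons further downfield, typically by 0.5–1 ppm. If you consult published values, match the substituent and the solvent. An erythro alcohol in acetone can appear further downfield than its threo partner does in DMSO.

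Fourth, run the two alcohols again in acetone-d6. Now the couplings move apart, to about 7.0 Hz for threo and 5.8 Hz for erythro. Take them from the H-8′ doublet, as H-7′ may carry an extra hydroxyl splitting of around 5 Hz.

Finally, ask whether the larger coupling and the downfield carbons belong to the same compound. If they don't, or if you ever have only one isomer, write "tentative" on the certificate.

Bear in mind that the evidence is narrow and lacks crystallographic support, and that the acetone check is untested for ethers. You obtain relative configuration only. Before trying this on cyclized dimers or other neolignans, test a pair whose configurations you already know.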